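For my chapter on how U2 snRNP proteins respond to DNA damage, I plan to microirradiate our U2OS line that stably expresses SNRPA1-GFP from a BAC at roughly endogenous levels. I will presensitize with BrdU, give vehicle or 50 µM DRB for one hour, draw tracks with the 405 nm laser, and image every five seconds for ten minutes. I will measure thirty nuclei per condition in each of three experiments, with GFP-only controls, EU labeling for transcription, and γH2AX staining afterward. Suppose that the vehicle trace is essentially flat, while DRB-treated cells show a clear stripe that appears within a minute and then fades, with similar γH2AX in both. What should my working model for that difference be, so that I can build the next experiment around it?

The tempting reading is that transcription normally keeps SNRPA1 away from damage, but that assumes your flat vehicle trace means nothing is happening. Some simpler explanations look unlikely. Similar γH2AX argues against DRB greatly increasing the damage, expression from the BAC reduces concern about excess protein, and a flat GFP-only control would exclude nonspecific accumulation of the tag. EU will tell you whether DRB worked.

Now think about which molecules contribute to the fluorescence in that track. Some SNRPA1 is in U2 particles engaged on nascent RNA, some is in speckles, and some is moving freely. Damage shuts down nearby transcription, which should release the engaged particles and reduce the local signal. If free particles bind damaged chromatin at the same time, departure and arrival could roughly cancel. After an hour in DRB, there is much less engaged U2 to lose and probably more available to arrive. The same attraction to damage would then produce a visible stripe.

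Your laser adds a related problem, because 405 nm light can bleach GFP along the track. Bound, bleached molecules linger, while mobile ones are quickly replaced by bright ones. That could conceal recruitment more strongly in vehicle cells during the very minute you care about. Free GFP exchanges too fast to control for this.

But would either kind of masking keep a trace flat for ten minutes? The stripe fades, while local silencing should persist, so cancellation ought to leave a dark track later in vehicle cells. Substantial bleaching should show as a dip in the first frames. You describe neither, and it is simpler to suppose that little SNRPA1 arrives because little is free to move.

My working model would therefore be limited availability. At endogenous expression, most SNRPA1 is occupied in splicing, and DRB releases enough to bind briefly at sites that damage creates in both conditions. This remains a hypothesis, and it does not show that the protein normally accumulates at lesions.

Build the next experiment around enlarging the free pool without blocking transcription. Compare your BAC line, with and without DRB, against untreated cells transiently expressing a few times more SNRPA1-GFP, measuring stripe height and photobleaching recovery in parallel nuclei. Both surplus protein and DRB should increase the mobile fraction and reveal a stripe. A DRB stripe without increased mobility would count against the model.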